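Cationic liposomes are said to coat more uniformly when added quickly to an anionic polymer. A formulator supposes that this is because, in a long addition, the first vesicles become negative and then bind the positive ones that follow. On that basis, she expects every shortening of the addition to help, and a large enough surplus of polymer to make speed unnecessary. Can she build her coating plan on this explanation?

She can build on the effect of speed, but her explanation is only one possibility. Working through it shows why.

Adding a volume V at a rate Q takes a time V/Q, during which coated and fresh vesicles share the vessel. Now assume that encounters between them produce the clusters that raise size and polydispersity index (PDI). A larger Q would then reduce clustering. However, that assumed step is unproven, and a faster jet that merely improved mixing would give the same outcome.

Nor do her predictions follow safely. Size and PDI stay similar from 5 to 50 µL/s despite a tenfold change in time, and are lower at 250 µL/s. A modest speed increase would thus make rate seem irrelevant. Likewise, inadequate polymer causes aggregation, but a greater surplus is not always beneficial. Her steps should rest on this known behavior.

1. Characterize the starting liposomes by size, PDI and zeta potential to establish a baseline.
2. Place excess polymer in the receiving vessel and stir hard. For Eudragit S100, use 2.5 mg/mL in 100 mM phosphate, pH 8, at 1000 rpm on ice. Other polymers may need less.
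3. Introduce an equal volume of liposomes at 5 mM lipid, allowing four seconds per milliliter, then stir for 30 minutes.
4. Look for a diameter about a third above baseline and a PDI slightly exceeding 0.1. Zeta potential verifies the coat but is blind to the rate effect.
5. Treat persistent aggregation by diluting the liposomes under fast stirring, then testing both reduced and increased polymer concentrations.
6. Check any different system. The effect holds for bench-scale S100 coating of DPPC, cholesterol and stearylamine liposomes containing glycocholate. With another polymer, charge, volume ratio or scale, coat triplicate portions of one batch at 10 µL/s, at 250 µL/s and by one quick injection, ruling out rate only if neither fast route helps.

She should plan around 250 µL/s and keep her mechanism as a hypothesis.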